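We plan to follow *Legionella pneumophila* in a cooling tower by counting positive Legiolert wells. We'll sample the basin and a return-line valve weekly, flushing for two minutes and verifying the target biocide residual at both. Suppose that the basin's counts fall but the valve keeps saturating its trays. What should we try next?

Most people would suspect that biocide isn't reaching the valve, but your residual measurements cover that.

I would look at your reliance on a single sign of identity. Anything else that produces the sign gets counted as the target. In retinal cultures, a stain used for nerve fibers also labels some migrating support cells, exaggerating regrowth. Another bacterium living in your valve could similarly prompt needless extra dosing.

In plumbing, Legiolert false positives can repeatedly saturate one port while another gives true positives. For your tower this is only a suspicion, so test it before changing treatment. Under BSL-2 containment, sample random large and small positive wells from every tray before disposal, and run species-specific PCR. If any fail, test the rest and recalculate from confirmed wells. Collect a liter per location so that you can also plate on BCYE agar and run direct qPCR, and judge the biocide on confirmed results alone.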